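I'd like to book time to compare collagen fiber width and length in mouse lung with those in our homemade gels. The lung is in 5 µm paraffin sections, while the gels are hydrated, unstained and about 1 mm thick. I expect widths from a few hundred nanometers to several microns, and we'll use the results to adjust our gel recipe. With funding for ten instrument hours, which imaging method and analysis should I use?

Book second harmonic generation (SHG) imaging, which shows unstained fibrillar collagen in both samples. Use about 880 nm excitation, 440 nm detection, circular polarization and the same water objective (NA 1.0 or higher), with pixels near 150 nm. Dewax and rehydrate the sections beforehand.

Spend two hours on setup, five on comparisons and three on revised gels. Aim for five fields each from at least three mice and three gels, avoiding airways and vessels if you're modeling interstitium. If your gels prove too fine, try gelling at 37 °C with 8 kDa polyethylene glycol, piloting around 200 mg/mL final, which crowds collagen into longer, thicker bundles.

Analyze both in CT-FIRE with identical settings, using 5 µm gel substacks because sectioning truncates fibers. Treat lengths as comparative and widths below roughly 0.5 µm as unresolved, and remember that paraffin processing shrinks tissue.

Without SHG, use confocal fluorescence after staining both with picrosirius red. The thinnest fibers need electron microscopy.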